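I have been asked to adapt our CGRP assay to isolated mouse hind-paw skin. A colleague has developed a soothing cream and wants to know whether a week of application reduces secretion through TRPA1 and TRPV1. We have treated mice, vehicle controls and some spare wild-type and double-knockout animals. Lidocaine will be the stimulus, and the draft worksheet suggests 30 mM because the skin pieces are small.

I should begin with 10 mM and check that double-knockout skin stays silent. In mouse sciatic nerve, 10 mM gives release that needs both channels. At 30 mM, normal release shrinks and a channel-independent source appears, partly driven by internal calcium, so even knockouts look normal. That could conceal a working cream.

Skin needs its own calibration. I will expose separate wild-type and knockout pieces once for five minutes, subtract baseline CGRP, and test the cream only at a concentration where wild types respond clearly and knockouts barely respond.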